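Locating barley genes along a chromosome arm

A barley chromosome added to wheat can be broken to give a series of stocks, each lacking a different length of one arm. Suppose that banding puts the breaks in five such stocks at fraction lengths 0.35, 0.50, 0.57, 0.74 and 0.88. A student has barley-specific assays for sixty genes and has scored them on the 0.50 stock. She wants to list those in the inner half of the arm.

Her positives are only candidates. An apparently terminal deletion may retain a distal fragment invisible to banding, making genes near the tip look proximal. The safeguard is nesting: whatever survives a large deletion must survive every smaller one.

After confirming the arm with wheat, whole-chromosome addition and telosomic addition controls, she should score at least two independent, less deleted stocks, including the 0.57 stock. Important genes warrant all five. A gene is proximal only when the 0.50 stock and the less deleted stocks are all positive. It is distal when the 0.50 stock is negative and the others agree.

Presence at 0.50 with absence at 0.57 and 0.74 suggests a retained fragment, and the other stocks then determine the position. Isolated exceptions need retesting, whereas many identical exceptions merit their own bin. The 0.35 stock cannot decide the matter, since absence there mimics a location between 0.35 and 0.50.

Finally, she should order the stocks to minimize nesting violations, treating the banding values as provisional, and compare her placements with the barley assembly.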